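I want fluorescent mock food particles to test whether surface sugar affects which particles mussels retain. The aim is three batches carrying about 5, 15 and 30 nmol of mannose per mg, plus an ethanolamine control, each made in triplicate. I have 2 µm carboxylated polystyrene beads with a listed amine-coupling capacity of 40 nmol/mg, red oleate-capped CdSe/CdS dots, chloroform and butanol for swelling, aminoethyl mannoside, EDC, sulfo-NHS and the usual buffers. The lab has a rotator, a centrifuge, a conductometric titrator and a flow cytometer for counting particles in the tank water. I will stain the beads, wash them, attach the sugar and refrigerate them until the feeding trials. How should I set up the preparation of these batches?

The dots bring oleate along with their fluorescence, and oleate is a carboxylate with a tail that sticks to polystyrene. Any left on the beads could titrate as surface acid and react with EDC, putting some mannose on a lipid that may later wash off. The chloroform also softens the beads enough to bury or expose their own acid groups. I therefore cannot assume that 40 nmol/mg survives staining, and my top target already needs three quarters of it. I do not know how large the change will be.

Titrating before and after coupling is tempting, but lost oleate would count as attached sugar. So would carboxyls that EDC converts to unreactive N-acylurea. Nor can I infer loading from the mannoside added, because hydrolysis competes for the activated esters. Either shortcut could give reproducible batches with the wrong labels.

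Coupling also removes negative charge, which mussels may respond to, but finishing every batch with ethanolamine after identical activation should keep charge broadly comparable. Cadmium exposure seems a small concern with embedded dots and short feeding trials. Modest dimming during coupling should not affect counts while the beads remain above background, and clumping would show in the cytometer's scatter.

I will stain one pooled lot and wash it repeatedly with butanol and then ethanol to strip loose oleate and dots before moving it into buffer. I will set the doses by measured sugar, coupling a small mannoside series on that stained stock, acid-hydrolysing about 10 mg of each washed sample, and running a phenol-sulfuric assay on the bead-free liquid against mannoside standards and an ethanolamine-bead blank. Using the doses nearest 5, 15 and 30 nmol/mg, I will make three independent couplings per level and three controls, quench all twelve with ethanolamine, wash them, and refrigerate them labelled with their assayed loadings.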